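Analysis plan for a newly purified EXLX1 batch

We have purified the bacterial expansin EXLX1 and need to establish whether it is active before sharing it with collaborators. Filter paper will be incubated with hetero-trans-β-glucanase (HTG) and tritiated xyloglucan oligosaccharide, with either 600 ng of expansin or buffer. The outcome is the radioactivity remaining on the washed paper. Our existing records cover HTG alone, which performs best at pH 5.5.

These counts arise when HTG joins cellulose covalently to the labelled oligosaccharide, and expansin registers only by increasing that transfer. The increase depends on pH differently from the transfer itself. It is insignificant at 5.5, moderate at 6–6.8 and strongest at 4.5. Using our customary buffer could therefore condemn a sound batch.

We will run both arms in triplicate at all four pH values, verified in mock mixtures. After subtracting inactive-HTG blanks, we will compute R = expansin counts / buffer counts. The working pH will be whichever gives the largest reproducible R with counts well clear of background. We anticipate 4.5, but the supporting evidence is narrow, so our own measurements will decide.

All reactions will contain 0.33 mg/ml bovine serum albumin (BSA), since otherwise any protein might raise counts by keeping HTG from sticking to paper.

We will declare the batch active if, in a fresh run at the selected pH, R exceeds 1, grows with dose and withstands additional BSA. Controls must show background counts without HTG and no stimulation on soluble xyloglucan.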